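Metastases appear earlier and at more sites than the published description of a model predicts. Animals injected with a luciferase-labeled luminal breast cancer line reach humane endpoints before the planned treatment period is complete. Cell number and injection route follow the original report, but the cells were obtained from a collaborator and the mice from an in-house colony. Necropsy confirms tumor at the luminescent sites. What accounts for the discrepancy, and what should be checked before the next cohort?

Most likely, either the cells or the mice differ biologically from those in the report. The cells are the first suspect, because labeling, cloning or passage through animals can select an aggressive subline. Host age comes close behind, since colony animals are often older than the young purchased mice used in most papers.

Check the following, starting with the records:

1. Establish the cells' history and identity. Ask whether they were cloned or recovered from a metastasis, then run STR profiling, mycoplasma testing and ER staining. STR detects a mix-up with a line such as MDA-MB-231, but cannot distinguish a selected derivative. If in doubt, label authenticated, low-passage stock as a pool.
2. Compare the mice's age, sex and strain with the report. Without estradiol, some ER-positive lines that barely grow in young mice spread in both body and brain in mice over a year old, even after ovariectomy, so base your timeline on hosts of matching age. Very young mice are prone to bone metastasis, and NSG mice permit much wider spread than nudes. Confirm the genotype and use a narrow, matched age range.
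3. Compare estrogen exposure. A higher estradiol dose accelerates ER-positive disease and can bring endpoints forward through urinary obstruction, so review the bladder and kidney findings.
4. Verify the effective dose. Better viability or more accurate injection delivers more cells at the same nominal number. Standardize counting and image on day zero.

Meanwhile, stain the existing necropsy blocks for ER, PR, Ki67 and a marker confirming the species of origin. Loss of luminal features points toward the cells, although retained ER does not clear them.

If the records don't settle it, inject the collaborator's cells and reference cells into both colony and purchased mice, with about five per group, and image weekly. Rapid disease will track with the cell stock, the mouse source or both.

If the cells are authentic and the model is simply faster, pilot threefold and tenfold lower doses and start treatment at a defined flux threshold. Keep the humane endpoints unchanged, begin monitoring earlier, and bank enough cells at one passage for the whole study.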